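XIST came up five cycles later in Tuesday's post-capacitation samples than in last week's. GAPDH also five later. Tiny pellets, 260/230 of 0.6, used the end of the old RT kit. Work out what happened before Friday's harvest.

This is almost certainly technical. XIST and GAPDH both moved five cycles, so delta Ct is unchanged and I have no evidence of XIST loss, just about 30-fold less amplifiable template. My best bet is low RNA yield from the tiny pellets, followed by guanidine or phenol carryover, then tired RT reagents. The 260/230 can't settle it, because dilute RNA gives poor ratios anyway.

I'll measure the RNA by Qubit, then reverse transcribe equal amounts of Tuesday's and last week's with a fresh kit. I'll run these beside both original cDNAs, neat and at 1:10. A dilution shift well under 3.3 cycles means PCR inhibition. If Tuesday's sample recovers, low original input explains it, or the old kit if input was adequate. If it stays late, I'll suspect RT inhibition or degradation, clean it up and check integrity.

For Friday, I'll pool wells to get at least 200,000 cells, lyse immediately and use a micro column with DNase, an extra ethanol-based wash and a dry spin, eluting in about 15 µl. I'll use the new kit with matched input, around 200 ng, including last week's RNA and a no-RT control.

If this isn't resolved by then, I can still harvest on schedule and hold the lysates at −80°C.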